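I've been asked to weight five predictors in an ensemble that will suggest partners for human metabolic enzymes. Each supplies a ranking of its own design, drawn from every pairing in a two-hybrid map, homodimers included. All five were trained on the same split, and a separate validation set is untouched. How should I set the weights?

Overfitting is the obvious fear, but the untouched set gives me an independent test.

I'm less comfortable that the rankings may blend easy and difficult cases in different proportions. A score that responds to a second trait can put groups in the wrong order. Mice with spinal compression can walk worse despite better motor capacity, probably because pain also shortens their stride.

My second trait is enthusiasm for self-pairs, which are positive far more often than other pairs. Weighting by overall precision could hand the ensemble to a model that suggests almost no partners.

I need separate scores on and off the diagonal. I'll count self-pairs in each top 500, remove them and training pairs from all candidates, and delete self-interactions from the validation positives. Precision in each refilled top 500 will set the weights. Homodimer prediction gets its own table.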